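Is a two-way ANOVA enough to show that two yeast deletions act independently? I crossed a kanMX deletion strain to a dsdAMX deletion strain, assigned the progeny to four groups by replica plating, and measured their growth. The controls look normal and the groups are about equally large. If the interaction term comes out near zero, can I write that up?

You could end up reporting independence when mislabeled progeny have blurred a real interaction. Scoring dsdAMX on D-serine can fail much more often than scoring kanMX. Controls do not represent every progeny background, and mistakes in opposite directions leave group sizes even.

First, type every segregant at that locus by PCR, whether or not it grew. Use a flanking primer plus cassette-specific and gene-specific primers that yield different band sizes. Retest mismatches from single colonies, then run the ANOVA on confirmed genotypes. Typical error rates are poorly established, so count your mismatches.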